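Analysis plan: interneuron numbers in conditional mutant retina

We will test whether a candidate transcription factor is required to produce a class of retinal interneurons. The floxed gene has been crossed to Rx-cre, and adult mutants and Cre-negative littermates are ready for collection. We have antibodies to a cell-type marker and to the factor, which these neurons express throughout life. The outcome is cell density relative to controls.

A quick count on dorsoventral sections could make an essential gene appear partly dispensable. Rx-cre can delete completely in nasal retina, which those sections miss, while sparing patches elsewhere. We will therefore record each eye's side, mark its orientation and section nasotemporally. Because the nasal bias is known from only one colony, we will first confirm it by staining oriented wholemounts for the factor. The primary comparison will be fully deleted nasal retina against matching control fields, with temporal counts reported separately. Remaining neurons that co-stain for the factor will be classed as having escaped deletion.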